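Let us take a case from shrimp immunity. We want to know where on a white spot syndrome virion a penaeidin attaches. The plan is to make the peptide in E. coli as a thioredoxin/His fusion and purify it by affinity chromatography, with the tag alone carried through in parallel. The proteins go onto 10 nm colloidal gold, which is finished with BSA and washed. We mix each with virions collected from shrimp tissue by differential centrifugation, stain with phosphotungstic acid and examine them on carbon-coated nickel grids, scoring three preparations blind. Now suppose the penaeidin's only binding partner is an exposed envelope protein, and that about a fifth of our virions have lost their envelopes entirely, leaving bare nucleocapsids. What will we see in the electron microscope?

Let's draw two particles: an intact, oval virion roughly 300 nm long, and a bare nucleocapsid, a narrower rod with cross-striations. Phosphotungstic acid lets us tell them apart, and 10 nm gold shows clearly against either. Only the first carries the binding partner, and the gold can reach it without crossing a membrane.

Could gold stick regardless of its cargo? Bare colloid certainly adsorbs to proteins, but ours is coated, blocked with BSA and washed. To mislead us, background would have to approach the specific labelling, whereas we would expect only occasional particles. The tag-only gold measures that background directly, and the bare nucleocapsids give us an internal check on the penaeidin conjugate itself.

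We should also remember that the shed envelopes went somewhere. Fragments that survive centrifugation will bind gold too, but they are unlikely to soak up all the probe, and they look quite different from nucleocapsids.

So we should see penaeidin gold decorating the outer surface of the enveloped virions, about four fifths of the particles, with variable numbers on each. The bare fifth should carry little or none, and some loose membrane scraps may be labelled. Tag-only gold should be sparsely scattered with no preference for either form. That pattern places binding on the envelope, without identifying the protein.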